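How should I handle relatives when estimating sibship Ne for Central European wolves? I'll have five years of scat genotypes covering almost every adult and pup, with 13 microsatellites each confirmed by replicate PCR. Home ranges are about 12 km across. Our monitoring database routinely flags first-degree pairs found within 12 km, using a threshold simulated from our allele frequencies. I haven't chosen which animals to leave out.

Best answer: Most people would worry about allelic dropout in scats, but your replicates address that.

A subtler issue is that excluding records by distance can take out more than the local excess you're aiming at. In nearly complete wolf samples, extending kin removal to 25 km can depress Ne by around 40%, although theory predicts a rise. The mechanism is unknown, but the trouble arises when the distance goes well beyond a territory. Your database's distance equals one home range, and lies within the 10-15 km that works reasonably for these wolves.

So use the routine flags. Drop one member of each flagged pair until none remain, treat the five years as one generation, and run COLONY's full-likelihood method with the appropriate mating system.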